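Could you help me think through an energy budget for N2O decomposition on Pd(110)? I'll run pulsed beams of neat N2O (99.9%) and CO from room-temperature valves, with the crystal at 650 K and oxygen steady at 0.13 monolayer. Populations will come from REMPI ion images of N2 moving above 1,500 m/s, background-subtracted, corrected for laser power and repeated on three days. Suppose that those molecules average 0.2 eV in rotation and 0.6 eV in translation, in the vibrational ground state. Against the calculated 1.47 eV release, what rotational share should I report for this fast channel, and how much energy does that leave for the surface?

The simple budget gives 0.2/1.47, or about 14%, in rotation. Could N2 impurity scattering off the crystal be contaminating that average? It is at most 0.1% of the beam and arrives with only about 0.05 eV, whereas your 1,500 m/s cut requires 0.33 eV. Even after full accommodation at 650 K, only roughly 2% would pass. That is about two molecules per hundred thousand incident N2O, negligible against any appreciable reaction yield.

So the budget stands. Report 14% of the release as rotation for this fast, vibrational ground-state channel. Translation takes 41%, leaving by difference about 0.67 eV, roughly 45%, for the surface, including the adsorbed oxygen.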